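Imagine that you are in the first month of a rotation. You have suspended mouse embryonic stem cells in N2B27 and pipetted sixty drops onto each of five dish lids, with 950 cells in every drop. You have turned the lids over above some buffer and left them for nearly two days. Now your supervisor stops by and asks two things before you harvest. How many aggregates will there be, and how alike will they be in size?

Most of you would multiply five by sixty and say three hundred, all much the same. You would be right for drops containing serum and LIF. You would also be right for three hundred round-bottomed wells of N2B27. But an expectation only transfers when both medium and vessel match, and in a hanging drop of N2B27, these cells typically settle into several aggregates, some large and some small.

We don't know which difference in the medium is responsible, and the evidence is too thin for me to give you a number. So, before you wash those lids, go to the microscope. Photograph ten or so intact drops, count the aggregates in each, and take the average. Call it k. That is the step to remember.

Now you can answer the first question. Your yield should be three hundred, times k, times the fraction you recover.

What about size? On average, each aggregate began with at most 950 divided by k cells. Diameter goes as the cube root of volume, so it shrinks by k to the minus one third. Five equal spheres would each be about 58 percent as wide as a single one. Yours won't be equal, which is why you must measure them.

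Let the photographs decide your objective, how many fields you capture and what you call debris. You will want to dismiss the small aggregates as satellites. Keep them, or you will manufacture the very uniformity you expected.

Then harvest, count and compare with your forecast. If you are far short, suspect handling losses, fusion or your cutoff, even if you land on exactly three hundred. Show your supervisor the counts per drop and the entire size distribution.

And if the project needs uniform aggregates, put counted cells in non-adherent round-bottomed wells, confirm one in each at forty-eight hours, and keep them apart.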